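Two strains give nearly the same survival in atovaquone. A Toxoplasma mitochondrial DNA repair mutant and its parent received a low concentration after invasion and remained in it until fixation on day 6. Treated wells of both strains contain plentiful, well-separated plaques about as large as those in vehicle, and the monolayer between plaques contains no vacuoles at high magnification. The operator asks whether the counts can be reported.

Report the day-6 counts. An ordinary endpoint misleads when parasites survive the drug but grow too slowly to clear host cells, as repair mutants can in atovaquone. Treated wells then look empty or sparse, healthy vacuole clusters sit in the uncleared monolayer, and incubation under drug must continue to about day 12.

Here both strains have already made full-sized plaques, and no clusters lie between them. The survivors grew quickly enough to be counted. Another six days would allow neighboring plaques to merge and make the count less reliable.

Count the methanol-fixed, crystal violet-stained wells under a stereomicroscope, including any small plaques. For each strain, divide the mean treated count by the mean vehicle count and multiply by 100. Give the concentration, the fixation day and the variation between independent experiments.

The appropriate conclusion is that the strains show no evident survival difference at this concentration. If higher concentrations are tested later, inspect those wells afresh, because growth may be slower there.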